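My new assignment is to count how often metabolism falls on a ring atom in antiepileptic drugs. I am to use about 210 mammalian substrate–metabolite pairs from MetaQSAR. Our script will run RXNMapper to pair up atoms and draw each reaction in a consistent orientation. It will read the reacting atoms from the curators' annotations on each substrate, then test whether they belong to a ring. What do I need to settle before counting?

The mapper would matter if I were inferring sites from its atom pairings. In MetaQSAR, labels obtained that way with RXNMapper match the experts exactly in about half of reactions. LocalMapper or maximum common substructure alignment, which overlays the shared skeleton, manages two thirds, and alignment with AutoSOM's chemical rules exceeds 90%.

But my sites come straight from the curators. A bad pairing could only give me an awkward drawing, and it cannot move an annotation into or out of a ring. I will keep the script and do the count.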